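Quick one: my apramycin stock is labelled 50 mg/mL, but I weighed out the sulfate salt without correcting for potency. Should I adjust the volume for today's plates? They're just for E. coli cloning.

No, use your usual volume. For a standard 50 µg/mL plate, that's 1 mL per litre of agar cooled to about 55 °C. Even if the salt is only 55 to 70% active by weight, you'll have roughly 28 to 35 µg/mL, which is enough for ordinary E. coli cloning. Many labs quote the concentration as the salt anyway.

Write "as sulfate, uncorrected" on the tube so the next batch matches. If you later need a true active concentration, say for an MIC, correct using the potency on that lot's certificate of analysis.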